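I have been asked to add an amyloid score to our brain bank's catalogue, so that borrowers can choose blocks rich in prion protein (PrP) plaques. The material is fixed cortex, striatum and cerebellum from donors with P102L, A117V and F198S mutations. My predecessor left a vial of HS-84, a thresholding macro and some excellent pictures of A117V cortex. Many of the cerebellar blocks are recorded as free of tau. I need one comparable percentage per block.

The usual approach would be to stain everything with HS-84 and count bright pixels, but that assumes the dye binds every amyloid core. In F198S cerebellum, both HS-84 and pFTAA can leave thioflavin S-positive cores dark and light the material around them, probably amyloid-β (Aβ). The A117V pictures cannot vouch for other variants. Nor can I assign the signal to PrP just because tau is absent.

The error could be large. These cores are roughly 30 µm across, and whole plaques cover about twenty times their area. My macro could miss nearly every core and still return too high a score, or too low a score where Aβ is scarce. PrP immunostaining alone would not rescue me, since it includes diffuse deposits.

First, I will pilot each variant and region on neighbouring sections with thioflavin S, HS-84, an Aβ antibody and a mid-region PrP antibody, since terminal antibodies miss cores. The dye sections get no formic acid.

Second, I will put known HS-84-positive cortex in every run, to tell a dark core from a failed stain.

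Third, I will mark thioflavin-positive, PrP-positive cores before opening the HS-84 images, then score cores and rims separately. Every donor needs an Aβ check, because a negative core can have a positive rim.

Fourth, I will accept HS-84 only where it reproduces those cores. For F198S, my default is thioflavin S.

Fifth, I will compare the masks with both immunostains and remove Aβ rims, which thioflavin S can merge with cores. The catalogue score will be 100 × confirmed core area / sampled tissue area, with total PrP-immunopositive area in another column.

The evidence behind this precaution is sparse and qualitative, and differing filament folds are only a possible explanation. I will test any rims by Aβ double labelling and let the pilot decide for P102L.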